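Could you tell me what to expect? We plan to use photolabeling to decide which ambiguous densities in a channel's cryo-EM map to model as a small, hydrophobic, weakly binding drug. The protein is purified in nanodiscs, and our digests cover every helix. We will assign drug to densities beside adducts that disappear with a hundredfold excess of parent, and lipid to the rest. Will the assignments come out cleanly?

Reply: Missing peptides would be the usual concern, but you have coverage of every helix.

What catches my attention is that failing one test automatically assigns a candidate to the other category. Wherever true cases can fail, that converts missed detections into confident misidentifications. In fly genetics, a line with a normal-sized PCR product can be adopted as a control even though it lacks detectable protein, possibly because of a distant lesion.

Your lipid category could likewise contain drug. Expect tidy assignments that may understate the number of drug sites.

A real site can retain its photolabel despite a hundredfold excess of parent. This is known from just one protein, and the reason is unsettled. Count protection in a density's favor, but leave unprotected candidates unassigned. Titrate the probe at 3, 10, 30 and 100 μM, giving weight to sites that label early and saturate. Seek independent support through simulations and the drug responses of pocket mutants. When pairing adducts with densities, allow one or two helical turns, roughly 5–11 Å, between them.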